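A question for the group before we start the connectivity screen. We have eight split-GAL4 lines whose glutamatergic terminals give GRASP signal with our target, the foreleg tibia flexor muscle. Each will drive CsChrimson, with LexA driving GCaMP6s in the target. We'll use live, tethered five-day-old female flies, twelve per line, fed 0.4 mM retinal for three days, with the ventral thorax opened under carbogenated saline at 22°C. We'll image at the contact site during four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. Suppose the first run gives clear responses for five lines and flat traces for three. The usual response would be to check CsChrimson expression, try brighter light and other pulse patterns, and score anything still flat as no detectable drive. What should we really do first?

My first hesitation is the word glutamatergic. In the fly central nervous system, glutamate often inhibits through a chloride channel, and inhibition of a quiet cell can look flat with GCaMP however bright the stimulus. If that applied, I would need to raise the target's activity before testing. But this target is skeletal muscle, where glutamate is the excitatory transmitter and opens cation channels. A working motor input should raise calcium, and the five responding lines would show exactly that. I have no good reason to hunt for hidden inhibition.

Could the imaging light be activating CsChrimson and saturating the signal before the trains begin? That should leave a bright, contracted muscle at baseline, and the same settings leave room for responses in five lines. Those positives also argue against a general problem with retinal, saline or the indicator. Opening the thorax could damage a leg nerve, but accidental damage is unlikely to strike all twelve flies of three particular genotypes.

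Next I wonder whether I am looking at the wrong fibers. The tibia flexor has several motor neurons serving different fibers, so a whole-muscle average could bury a small unit. Imaging at the contact site largely deals with that. Slow motor units can still give small signals, although 200 pulses per train with GCaMP6s should allow plenty of summation, provided the neuron actually follows the light.

That proviso is what the positive lines cannot settle for me. Split-GAL4 drivers differ in strength, and motor neurons differ in how much current they need to fire. Expression checks and stronger or differently patterned stimulation address precisely those differences. And since GRASP can report contact without effective transmission, some lines staying flat would not be contradictory.

I am fairly confident the usual response is right. I would check CsChrimson expression in the three flat lines first, then try brighter light and other pulse patterns, and score whatever stays flat as no detectable drive under these conditions.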